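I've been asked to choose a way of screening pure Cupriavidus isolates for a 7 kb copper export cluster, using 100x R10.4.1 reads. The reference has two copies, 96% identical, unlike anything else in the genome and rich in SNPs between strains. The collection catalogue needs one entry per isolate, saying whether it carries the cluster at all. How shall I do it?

Similar copies with many differences make me think about misplaced reads. When reads settle on the wrong copy, they dilute true alleles, and a caller can miss SNPs despite normal coverage. That may well happen here, and it would undermine any claim that a copy matched the reference.

But the catalogue asks only about presence. A read on the wrong copy still comes from the cluster, and an isolate lacking the cluster has no such reads to misplace. No exchange can turn yes into no.

Ordinary mapping will do. I'll align to the reference, examine breadth and depth of coverage, and enter the cluster as present when reads cover either copy along its length.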